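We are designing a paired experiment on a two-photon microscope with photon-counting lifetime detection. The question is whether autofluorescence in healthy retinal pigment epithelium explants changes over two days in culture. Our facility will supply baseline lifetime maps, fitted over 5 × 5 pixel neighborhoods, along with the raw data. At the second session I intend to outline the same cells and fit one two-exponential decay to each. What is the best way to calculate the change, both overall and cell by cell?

Put both sessions through the same analysis before subtracting anything. In healthy human pigment epithelium, one fit per cell gives consistently longer mean lifetimes than neighborhood fitting, even when both have enough photons and fit well. Your design switches methods between sessions, so an unchanged explant could appear to gain lifetime.

1. Find out how your microscope and software behave, since findings vary from lab to lab. Run a few recordings through both analyses and take the difference in mean lifetime. It can depend on photon count and fitting algorithm, and a high correlation between the outputs does not rule it out.

2. Outline the cells at both sessions. Remove a one-pixel border from each, discard those cut by the image edge, and add up the raw histograms inside each outline. Aim for similar photon counts on both days.

3. Fit two exponentials by maximum likelihood to every histogram holding at least 300 photons, keeping the settings fixed.

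4. Calculate each cell's phasor coordinates, g = ΣI(t)cos(2πft)/ΣI(t) and s = ΣI(t)sin(2πft)/ΣI(t), where I(t) is the count at delay t and f is the laser repetition frequency. Apply your usual instrument calibration. Use the summed histograms on both days, as phasors also move slightly with pooling.

5. Divide your test recordings into odd and even frames, analyze the halves separately, and compare each cell with itself. In human pigment epithelium, a cell's fitted components repeat poorly, its mean lifetime moderately, and its phasor very well. Subtracting two unstable components would give you mostly noise.

6. Average the mean lifetimes, component lifetimes and weights over each image, and calculate the overall change from those averages.

For the cell-by-cell question, use the changes in g and s, adding fitted values only if they hold up in step 5. Take the facility's raw baseline files and refit them yourself.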